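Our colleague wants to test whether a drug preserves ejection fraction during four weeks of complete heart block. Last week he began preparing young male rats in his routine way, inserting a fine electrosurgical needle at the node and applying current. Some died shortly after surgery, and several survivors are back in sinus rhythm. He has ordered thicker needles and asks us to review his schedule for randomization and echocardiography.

The drug comparison needs surviving rats with stable block, so the surgery must be fixed first. An embedded needle often fuses to the tissue it heats, and pulling it free opens a bleeding tear. A thicker one may give more immediate block while leaving that danger in place. He should pause and review the deaths for blood in the chest.

I recommend making the lesion from outside the muscle. He should polish a 0.8 mm wire to a dome and secure it to the pencil with insulating tape. With the right auricle held back by a cotton swab, he should seat it lightly between the fat pad and aorta, neither puncturing muscle nor contacting the artery. A stock 2 mm tip is no substitute, since most animals would die of aortic bleeding. He can start with 3 seconds of coagulation at 25 W.

Not every lab finds the same advantage, so he should first confirm survival and four-week block in a small batch. In the main experiment, he should randomize after the one-week ECG and report every loss.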